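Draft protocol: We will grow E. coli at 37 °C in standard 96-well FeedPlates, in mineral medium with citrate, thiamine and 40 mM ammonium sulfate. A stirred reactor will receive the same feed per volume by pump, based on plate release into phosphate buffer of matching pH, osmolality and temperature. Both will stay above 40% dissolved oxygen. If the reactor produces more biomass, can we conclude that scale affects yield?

Comments: Oxygen limitation is the obvious suspect, but your dissolved oxygen floor excludes it. Notice instead that one feed is imposed, while the other is inferred from behaviour in a different solution. Such an inference fails whenever an unmatched component changes the output, and supposedly equal treatments then differ.

The buffer lacks your 80 mM ammonium, which cuts these plates' measurable glucose delivery by about half, perhaps by reaction inside the silicone. The pump would thus supply about double the plate's glucose, and extra biomass would not demonstrate a scale effect. Amend as follows.

1. Calibrate the plate in cell-free culture medium, including the ammonium sulfate.
2. Assay three separate wells per time point, weighing to correct for evaporation.
3. Fit a line with an intercept, omitting values above about 13 mg.
4. Set the pump from the slope, and add the intercept as starting glucose, both scaled by volume.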